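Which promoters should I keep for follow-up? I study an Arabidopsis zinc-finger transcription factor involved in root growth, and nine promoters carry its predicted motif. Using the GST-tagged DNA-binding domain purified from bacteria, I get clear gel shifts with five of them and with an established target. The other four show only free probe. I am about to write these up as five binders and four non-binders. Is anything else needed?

Keep all nine until you have tried the complete protein. So far, your four blank lanes describe only the domain.

The reason for caution comes from Drosophila CTCF. Its eleven-finger domain can leave real sites unshifted although the whole protein binds them, so those screens should use full-length GST-CTCF, which is active when made in E. coli. The cause could be missing residues or poorer folding. This does not mean that isolated domains generally fail, and yours may be fine, but a direct comparison will tell you.

Clone your entire coding sequence behind GST and verify that the product is intact, inducing at a lower temperature if it breaks down. Titrate both fusions over the same molar range, dividing nanograms by mass in kDa to get picomoles. Run your established target, an unrelated probe and GST alone in parallel.

If the controls behave, count any promoter shifted only by the complete protein as a binder. Reserve "non-binder" for those that stay free throughout a full-length series that shifts your established target. Occupancy in roots needs its own test.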